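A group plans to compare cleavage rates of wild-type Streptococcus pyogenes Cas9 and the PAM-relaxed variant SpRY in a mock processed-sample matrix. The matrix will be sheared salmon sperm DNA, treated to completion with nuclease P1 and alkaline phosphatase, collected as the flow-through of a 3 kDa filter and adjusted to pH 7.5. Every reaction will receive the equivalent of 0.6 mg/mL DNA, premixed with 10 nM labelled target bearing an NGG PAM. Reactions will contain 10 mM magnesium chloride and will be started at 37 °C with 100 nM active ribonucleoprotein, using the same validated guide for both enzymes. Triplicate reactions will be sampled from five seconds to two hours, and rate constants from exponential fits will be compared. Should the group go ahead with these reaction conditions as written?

The main worry with salmon DNA is that SpRY, which accepts almost any PAM, would spend far longer inspecting it than wild-type Cas9 would. At about 330 g/mol per nucleotide, we have 0.6/330 ≈ 1.8 mM nucleotide equivalents, an enormous excess over 100 nM enzyme.

But that material is no longer DNA. Complete P1 digestion gives mononucleotides, and phosphatase converts them to nucleosides and phosphate. With no duplex or PAMs left, we have no decoy sites. The 3 kDa filter should also retain both digestion enzymes, which are over ten times that size, protecting our guide and labelled target.

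Could the released phosphate take away our magnesium? Even at three magnesium ions per two phosphates, we would lose only 1.8 × 1.5 = 2.7 mM, leaving 7.3 mM. That is ample for both enzymes, and actual binding should be weaker.

Enzyme depletion shouldn't distort the fits either. We have 100/10, or tenfold, excess of active ribonucleoprotein, which gives single-turnover conditions, and both enzymes recognise the NGG target with the same guide.

That leaves timing. If we assume a rate constant of 0.1 per second, the five-second sample is 1 − exp(−0.5) ≈ 39% cleaved, which fits well. At 1 per second, it is 1 − exp(−5) ≈ 99% cleaved, and we would miss the rise. Both are plausible for wild type, depending on the guide, so the estimate can't settle this, but the first time course will.

Yes, we should go ahead with these conditions. I'm fairly confident that both enzymes will behave much as they do in plain buffer, with SpRY probably slower. If either reaction is mostly finished at five seconds, we should report its rate constant as a lower bound.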